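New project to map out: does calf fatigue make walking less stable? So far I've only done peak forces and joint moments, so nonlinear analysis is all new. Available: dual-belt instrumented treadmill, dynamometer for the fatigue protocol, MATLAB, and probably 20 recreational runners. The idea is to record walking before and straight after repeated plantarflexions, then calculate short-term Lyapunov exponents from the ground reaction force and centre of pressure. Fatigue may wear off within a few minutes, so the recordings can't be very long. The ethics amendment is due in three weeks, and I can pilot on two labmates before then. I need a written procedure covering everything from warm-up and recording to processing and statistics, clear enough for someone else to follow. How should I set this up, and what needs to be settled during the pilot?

I'd compare fatigue and sham sessions, counterbalanced a week apart, to separate fatigue from treadmill practice.

1. Familiarise for six minutes and fix one speed, around 1.25 m/s, without handrails.
2. Measure maximal plantarflexor torque, then record three minutes of baseline walking at 1000 Hz.
3. Repeat maximal plantarflexions at 60 degrees per second until three consecutive peaks fall below 50% of initial. For sham, use passive movement.
4. Start walking within 60 seconds, record three minutes, then retest torque.
5. Combine both belts, filter at 20 Hz, and resample the first 100 steady strides to 10,000 points.
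6. Apply Rosenstein's algorithm with dimension 5, a fixed mutual information delay per signal and neighbours at least one stride apart. Fit between 10% and 90% of each curve's rise from start to maximum, since the rapid rise tends to last under a stride for vertical force, about two for mediolateral centre of pressure and longer for anteroposterior. Also report the conventional 0 to 0.5 stride fit.
7. Prespecify mediolateral centre of pressure as primary, and test the session by time interaction in a mixed model. Twenty runners gives 80% power for a paired effect of about 0.66.

In the pilot, settle transfer time, recovery (torque at one, three and five minutes), baseline repeatability and belt crossovers. Check where your own curves level off, and use a fixed window per signal if a slow tail dominates. If strength returns too quickly, alternate top-up contractions with one-minute walks and average the exponents, matching this at baseline. If transfers or fatiguing both legs take too long, use heel raises beside the treadmill.

Put both fatigue fallbacks, a harness, stopping criteria and likely soreness in the amendment now.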